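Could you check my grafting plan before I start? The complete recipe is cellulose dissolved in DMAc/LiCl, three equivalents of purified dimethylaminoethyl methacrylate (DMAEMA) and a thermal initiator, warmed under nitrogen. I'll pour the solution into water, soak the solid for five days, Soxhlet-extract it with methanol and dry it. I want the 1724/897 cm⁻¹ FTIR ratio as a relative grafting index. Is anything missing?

You are relying on washing to leave only one source of a shared signal. That overestimates the target whenever another source is just as hard to wash away. In closely related recipes, a divinyl crosslinker ties PDMAEMA into insoluble particles about 30 µm wide. These become embedded in the cellulose and can provide most of the ester band, unless the mixture is diluted, centrifuged and filtered before precipitation.

Those particles need something to link the chains together, however, and your ingredients include no crosslinker. Your unattached PDMAEMA will be soluble chains, which are what the soak and methanol extraction are designed to remove. A preliminary spin would have no microgel to collect. Go ahead and precipitate directly, extract thoroughly, dry to constant mass and use the ratio as the relative index you intended.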